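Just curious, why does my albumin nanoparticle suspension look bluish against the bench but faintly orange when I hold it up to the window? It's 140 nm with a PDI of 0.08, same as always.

That's normal light scattering, often called the Tyndall effect, and it's just how a good 140 nm suspension should look. Particles smaller than the wavelength of visible light scatter blue much more strongly than red, so the colour depends on which light reaches your eye.

1. Against the bench, you mostly see light scattered sideways or back out of the tube. That light is rich in blue, for much the same reason the sky is.

2. Against the window, you see light that has passed straight through. Some of its blue has been scattered away, leaving yellow or orange, as in a sunset.

The orange deepens with concentration or a longer path through the liquid, and the blue shows best against something black with a torch held to the side.

It also makes a handy check between DLS runs. Large aggregates scatter all colours more evenly, so a batch that is clumping tends to turn milky white at the same concentration. With your usual size and a PDI of 0.08, yours is fine to use.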